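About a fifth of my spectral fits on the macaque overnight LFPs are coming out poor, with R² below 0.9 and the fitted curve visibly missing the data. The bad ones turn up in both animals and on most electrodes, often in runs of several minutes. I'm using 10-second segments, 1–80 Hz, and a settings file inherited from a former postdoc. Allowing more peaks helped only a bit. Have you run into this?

This pattern usually means the model doesn't suit certain brain states. Runs of several minutes across electrodes and animals suggest sleep stages, and my best bet is that your settings fit a straight background to spectra with a knee. LFPs commonly bend within 1–80 Hz, the bend moves with state, and extra peaks can't properly absorb it. If this is specparam, check whether aperiodic_mode is "fixed" and try "knee" on fifty bad and fifty good segments.

Plot their residuals, and mark the failures on the night's spectrogram. A broad arch in the residuals supports the knee. A miss at 1–4 Hz during deep sleep means slow waves are cut off at the fit boundary, so start at 3 or 4 Hz. Excess high-frequency power during waking suggests chewing or movement, which you should reject. A spike or notch at 50 or 60 Hz needs interpolating before fitting.

If the spectra are merely jagged, use Welch averaging with 2-second windows and 50% overlap. Peak widths of 1–12 Hz and up to six peaks are sensible starting settings.

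Should knee fits prove unstable, fit a line over a straight stretch, such as 30–45 Hz, averaging over longer segments. Use one model throughout, since knee and fixed exponents aren't comparable, and avoid simply dropping low R² fits, which could selectively remove one sleep stage.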